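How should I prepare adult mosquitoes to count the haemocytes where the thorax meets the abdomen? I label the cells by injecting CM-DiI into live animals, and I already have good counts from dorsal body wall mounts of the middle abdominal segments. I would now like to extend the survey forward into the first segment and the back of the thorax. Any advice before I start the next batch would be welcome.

Your new region borders the flight muscles. CM-DiI is selective for haemocytes in a whole mosquito, but flight muscle torn during dissection also takes it up, and the glow conceals neighbouring cells. Your usual mounts would therefore undercount here.

After labelling, chill each mosquito and secure it uncut on a slide, back upwards and wings aside, without squeezing the thorax. Focus through the dorsal cuticle and promptly count within fixed anatomical boundaries. Dissect only afterwards, if you need to. You may still miss cells that lie deep or beneath dark cuticle.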